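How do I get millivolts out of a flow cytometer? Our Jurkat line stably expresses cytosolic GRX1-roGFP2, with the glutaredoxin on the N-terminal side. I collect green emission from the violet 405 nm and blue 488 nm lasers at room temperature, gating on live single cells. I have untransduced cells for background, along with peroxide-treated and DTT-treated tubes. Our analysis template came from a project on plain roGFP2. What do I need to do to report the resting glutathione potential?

**Best answer:** Check the midpoint in that template first. It probably says −280 mV, whereas your fusion's is about −290 mV, so your results would be roughly 10 mV too oxidizing on any instrument. People keep the old number because glutaredoxin is a catalyst, but tethering it to roGFP2 also makes a different protein, whose disulfide can have a different stability.

1. Confirm that the expected potential is within about 30 mV of the sensor's midpoint. GRX1-roGFP2 suits normal cytosol.
2. If you can, purify the free and fused proteins. Equilibrate them side by side for 2–3 hours in degassed pH 7.0 buffers with graded proportions of oxidized and reduced DTT. At 25 °C, each buffer's potential in mV is −323 + 12.85 ln([oxidized DTT]/[reduced DTT]).
3. Read them in a fluorimeter and convert background-corrected 405/488 ratios with OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. Obtain the endpoints with H₂O₂ and DTT. The factor k is oxidized divided by reduced intensity at 488 nm.
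4. Fit E = E°′ + 12.85 ln[OxD/(1 − OxD)] for each protein. Expect the fusion's curve to lie at more negative potentials, and keep any reproducible gap. If you cannot titrate, use E°′ = −290 mV.
5. On the cytometer, subtract the untransduced signal in each channel. Calculate cellular OxD with endpoints and k from your treated tubes, at unchanged detector settings.
6. Put that OxD and the fusion's midpoint into the step 4 equation, then subtract 59.16 × (pH − 7) mV. Report both midpoint and pH.
7. Near or beyond 10% or 90% oxidation, confirm with an overlapping sensor and its own midpoint. At the oxidized end, GRX1-roGFP2-iL (about −243 mV) works.

The shift rests on limited evidence and its mechanism is unproven, which makes step 2 worthwhile. A different linker, partner or orientation needs its own titration.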